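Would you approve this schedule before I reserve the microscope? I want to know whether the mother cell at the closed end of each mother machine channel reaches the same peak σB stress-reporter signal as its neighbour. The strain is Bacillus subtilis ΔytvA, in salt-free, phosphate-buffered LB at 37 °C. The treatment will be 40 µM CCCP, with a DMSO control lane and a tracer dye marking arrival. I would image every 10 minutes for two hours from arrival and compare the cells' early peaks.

A hurried measurement understates the response when the inducer is slow. In your strain and device, that happens with 60 µg/ml mycophenolic acid, which needs about three hours to get halfway to its lasting plateau.

Your only stressor is 40 µM CCCP, whose signal in these cells reaches half-maximum within half an hour and is transient. Scoring hours later would miss the peak you want, and your dye already gives the correct starting time. Reserve the microscope as planned, subtract each cell's baseline, and compare the early peaks.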